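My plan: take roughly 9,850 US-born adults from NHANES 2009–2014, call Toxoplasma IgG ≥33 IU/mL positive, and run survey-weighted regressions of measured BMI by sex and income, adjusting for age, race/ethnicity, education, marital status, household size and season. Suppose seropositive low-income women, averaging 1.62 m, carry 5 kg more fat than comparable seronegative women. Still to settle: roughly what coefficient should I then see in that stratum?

I'll begin with the conversion. BMI is mass divided by height squared, and 1.62 m squared is about 2.62 m², so an extra 5 kg adds about 1.9 kg/m². Using the average height instead of individual heights introduces an error of only around a percent or less.

Should I worry that BMI can't distinguish fat from muscle? Muscular women in both groups add scatter, but they shift the coefficient only if lean mass differs systematically with serostatus after adjustment. To erase this signal, seropositive women would need about 5 kg less lean mass, roughly a tenth of a typical woman's total, and nothing here suggests that. The difference is also stipulated to be fat, and BMI is being modeled continuously, so misclassifying someone as obese doesn't enter into it. If anything, extra fat usually brings a little extra lean tissue, and each accompanying kilogram would add about 0.4 units. That could nudge the figure upward without changing its general size.

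I also wonder whether adjustment would shrink it, since seropositivity and body weight both vary with age and social circumstances. It could if the 5 kg were a crude difference. But it is specified between comparable women, which I take to mean alike on the listed covariates, so I have no reason to discount it again.

I would expect a coefficient of about +1.9 kg/m², or roughly two BMI units, for seropositive versus seronegative low-income women. In a model fitted within that stratum, this is the serostatus coefficient itself. In a pooled model with interactions, it is the serostatus main effect plus the interaction terms that apply to those women.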